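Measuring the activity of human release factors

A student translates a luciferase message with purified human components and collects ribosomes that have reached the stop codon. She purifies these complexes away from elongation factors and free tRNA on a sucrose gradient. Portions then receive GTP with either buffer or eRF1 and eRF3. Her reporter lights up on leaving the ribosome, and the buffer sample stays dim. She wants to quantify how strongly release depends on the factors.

Compare the initial rates of light increase directly. Subtract instrument background, fit the early slopes, and report their difference across independent preparations.

Light can mislead when a complete translation mixture runs for hours without release factors, because ribosomes apparently read through the stop and make longer, active enzyme. That behavior varies among laboratories and should be checked in such mixtures by blotting for larger, RNase-resistant products. Here, the gradient removed the tRNA and elongation factors needed to continue. Readthrough cannot proceed, so the ordinary rate comparison answers her question.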